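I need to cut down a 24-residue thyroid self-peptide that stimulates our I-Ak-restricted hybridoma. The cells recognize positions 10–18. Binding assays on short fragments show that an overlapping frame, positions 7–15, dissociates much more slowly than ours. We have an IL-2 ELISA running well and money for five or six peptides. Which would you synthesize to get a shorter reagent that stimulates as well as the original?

Most people would start at position 8, keeping the backbone hydrogen bonds at P-2 and P-1 while deleting the other frame's first anchor. That also discards P-4 and P-3, which can contribute severalfold to potency and raise the maximal response. Make 6–24 your leading candidate.

The slow dissociation of 7–15 does not establish that it competes with your register. Your own frame may also look less stable than it really is if it was measured with trimmed flanks.

1. With P1 at 10, start at 10 − 4 = 6 and keep positions 6–9 native. This deliberately retains position 7. Remove it only if doing so proves helpful or your experiment demands a single register.
2. Preserve the core exactly. Installing stronger anchors can damage recognition even as binding improves.
3. Synthesize the parent, 6–24, 7–24, 8–24, and 6–24 with glycines at positions 6 and 7. Give all five the same terminal chemistry, and leave C-terminal trimming for a separate experiment.
4. Titrate them together from background to plateau. Fit IL-2 = baseline + (maximum − baseline) × dose / (EC50 + dose). A single high dose can hide a large loss of potency.
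5. Compare the glycine peptide with 8–24 to assess length, and with native 6–24 to assess side chains. Expect glycines to give only partial rescue if the flank matters.
6. Choose the shortest peptide that matches the parent in both EC50 and maximum across independent experiments. If the versions lacking the native residue at 7 stimulate better, suspect real competition.

Starting at P-4 is a cautious choice based largely on a single epitope and allele. Some epitopes manage with less, and some do suffer from competing registers, so let these curves decide any further cut.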